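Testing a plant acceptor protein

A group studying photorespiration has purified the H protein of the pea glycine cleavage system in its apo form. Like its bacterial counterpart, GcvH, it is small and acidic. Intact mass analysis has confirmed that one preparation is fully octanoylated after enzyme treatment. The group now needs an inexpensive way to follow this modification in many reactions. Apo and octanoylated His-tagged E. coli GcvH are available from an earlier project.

Include ordinary SDS-PAGE among the candidate assays. It is easily dismissed because an octanoyl group contributes only 126 Da, which should move a band imperceptibly upward. However, small acidic proteins bind SDS poorly and often migrate out of keeping with their mass. Octanoylated His-tagged E. coli GcvH runs distinctly below its apo form, and at 12% acrylamide an SDS gel resolves that pair better than a native gel does. Altered detergent binding, charge or conformation may be responsible, but the mechanism has not been established.

The pea protein need not behave in the same way, so let standards decide.

1. Prepare three samples of the pea protein: apo, confirmed product and an equal mixture of the two.
2. Add SDS loading buffer to a portion of each, to 1× final, and run a 12% SDS gel. Include the E. coli pair as a positive control, in which the lower band is the modified form.
3. Run separate portions, without SDS, on a native gel. Percentages above 12% may be worth trying, although their benefit is uncertain.
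4. Adjust the load and run length, and choose the system that splits the mixture most cleanly. Assign each band from the individual standards, because a ladder cannot identify them.
5. If the SDS gel works, quench subsequent reaction aliquots directly in SDS loading buffer and store them at −20 °C. Run apo and no-enzyme controls with every set.
6. Divide the product intensity by the summed intensities of product and apo protein in the same lane, excluding the enzyme. Calibrate this ratio with known mixtures before reporting percentages.

If neither gel resolves the pair, try C18 reversed-phase HPLC. Quench separate aliquots in 0.1% trifluoroacetic acid, elute with an acetonitrile gradient and integrate at 220 nm, identifying the peaks with the same standards. HPLC is also preferable when kinetic constants are required.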